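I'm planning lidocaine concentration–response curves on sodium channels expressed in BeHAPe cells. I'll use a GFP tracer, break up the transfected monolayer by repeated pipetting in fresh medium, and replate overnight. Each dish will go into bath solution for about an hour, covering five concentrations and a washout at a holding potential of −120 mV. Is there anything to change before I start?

Your plan assumes that cells will sit unchanged through mechanical separation and two changes of surroundings. Living cells often respond to such steps, and lose the very quality that the assay needs. Even drugs given to hold ribosome complexes in place can, when used harshly, reduce the associations being measured, probably by setting off a stress response.

What you need is a smooth membrane. BeHAPe cells bleb with pipetting and fresh medium, and keep good morphology for only about half an hour in the bath. Expect poor sealing, and the risk that late deterioration will be mistaken for an effect of your highest doses.

So revise both preparation and timing, though the advice comes from one laboratory and won't remove every bleb. Keep a culture for a week after confluence, then filter and refrigerate its medium. On the day before recording, lift with Versene, resuspend in that conditioned medium and pass through a 10 µm mesh, pipetting as little as possible. Plate many separate dishes in it. Divide the concentrations among cells, perhaps one cell per dish, so that sealing, baseline and drug application all fit within about 30 minutes.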